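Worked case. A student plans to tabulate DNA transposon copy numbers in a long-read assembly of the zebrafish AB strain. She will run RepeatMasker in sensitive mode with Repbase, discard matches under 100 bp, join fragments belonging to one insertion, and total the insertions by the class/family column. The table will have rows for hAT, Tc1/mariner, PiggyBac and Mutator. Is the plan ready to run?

Counting a broken element several times is the familiar danger, but her joining step deals with that. Less obvious is that nothing in the plan identifies a superfamily, since each match simply takes the name of its library entry.

Wherever names are copied from a reference, a single mistake is repeated as often as that entry is matched. Tighter filters do not help, because a match to a misnamed entry can be excellent.

Here each consensus decides the row for an entire family. Repbase's zebrafish Mutator entries lack transposase support: even those listed as autonomous have broken reading frames that do not align with the transposases of Mutator-like elements (MULEs). Unless her release has corrected them, she could print thousands of copies for a superfamily that she has not shown to be present.

The plan is ready once each family's label is tested before counting. She should retrieve every contributing consensus, translate it in six frames, and compare it with trusted transposases, including diverse MULEs and the related hAT and P elements. The entries under test must stay out of that reference set. She should then add candidates to a curated alignment of the DDE catalytic domain, and see whether the three catalytic residues and their surrounding blocks line up. Only validated families are totalled, with other hits listed separately. If no Mutator family passes, that row should read "none confirmed", with the raw count in a footnote.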